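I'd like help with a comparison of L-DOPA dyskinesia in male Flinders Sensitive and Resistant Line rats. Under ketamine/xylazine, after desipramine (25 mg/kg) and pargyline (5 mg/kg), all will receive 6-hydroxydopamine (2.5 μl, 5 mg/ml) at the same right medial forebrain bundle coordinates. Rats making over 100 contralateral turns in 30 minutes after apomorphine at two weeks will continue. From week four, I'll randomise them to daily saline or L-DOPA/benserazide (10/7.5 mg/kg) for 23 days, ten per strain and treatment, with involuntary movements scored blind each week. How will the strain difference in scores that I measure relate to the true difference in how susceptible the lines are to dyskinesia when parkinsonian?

I start with what an involuntary movement score responds to: surges of dopamine made from L-DOPA acting on a denervated, supersensitive striatum. Surviving dopamine terminals buffer those surges, so if the lines were equally susceptible but one kept more terminals, I would still see a strain difference. Could the same injection do that? The lines might differ in toxin uptake, antioxidant defence or brain size, which would shift the needle relative to the bundle.

To matter, this would have to leave one line with appreciable innervation, say roughly 20% against a few percent. But the dose is 12.5 μg, placed where the axons run tightly together, with pargyline slowing its breakdown. That normally gives a near-complete lesion, leaving little room for modest differences in vulnerability to show. Then there is the screen. Vigorous contralateral turning to apomorphine generally requires roughly 90% or greater striatal dopamine loss, so misplaced injections and partial lesions should mostly be removed. I would expect unequal vulnerability to show up in pass rates, with the retained rats similarly denervated.

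Could the screen itself hide a difference by discarding rats that respond weakly to dopaminergic drugs? It could if many well-lesioned rats of one line failed. However, the threshold is only a little over three turns a minute, which fully lesioned rats usually clear comfortably, so I expect little trimming. If the lines were equally susceptible, I would therefore expect overlapping scores under L-DOPA and almost none under saline.

I expect your measured difference to be a fair estimate, in direction and approximate size, of the true difference in susceptibility between severely parkinsonian males of these lines at this L-DOPA dose. Unequal lesions are unlikely to explain it. Pass rates by strain and terminal striatal tyrosine hydroxylase or dopamine transporter measurements would document that, and the design can go ahead as planned.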